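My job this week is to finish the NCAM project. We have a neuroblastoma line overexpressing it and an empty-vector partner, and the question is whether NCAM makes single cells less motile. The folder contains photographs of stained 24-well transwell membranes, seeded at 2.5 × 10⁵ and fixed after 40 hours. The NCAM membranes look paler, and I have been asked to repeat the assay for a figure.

Before copying those settings, I should consider that NCAM binds cells to each other. That many cells carpet the filter and have ample time to reaggregate. Pale undersides could mean that NCAM cells stay together on top, even if each would move faster alone. An exact repeat would preserve the ambiguity.

What I need most is fewer cells and less time. I will set up both lines at 2 × 10⁴, with companion inserts at 2 × 10⁵, and sample at 4, 8 and 16 hours, provided that is under their doubling time. Before swabbing, I will look at the upper faces. My endpoint will be the earliest countable one where both sparse cultures are still mainly singles. Scanty counts will mean more inserts and whole-membrane scoring.

I will work out NCAM ÷ vector for each density and time. Agreement would argue against crowding. Disagreement means that both go in the figure, with the sparse value representing individual motility. Adhesion would still be only the likely cause, so I will also shake single cells in a nonadhesive dish at about 80 rpm for 15 minutes and count clusters exceeding ten cells.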